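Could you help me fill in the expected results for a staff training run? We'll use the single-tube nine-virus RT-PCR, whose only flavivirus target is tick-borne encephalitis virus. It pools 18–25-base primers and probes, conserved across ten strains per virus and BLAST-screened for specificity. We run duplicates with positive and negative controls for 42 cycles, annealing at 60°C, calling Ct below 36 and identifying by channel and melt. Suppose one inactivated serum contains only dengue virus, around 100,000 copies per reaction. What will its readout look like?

Let's start with what dengue would have to do to give a signal. It is a flavivirus, so we should ask whether the tick-borne encephalitis primers and probe could recognise it. We would need both primers to bind at 60°C, in the right orientation and with extendable 3′ ends, and the probe to bind between them.

These viruses are distant relatives, differing at very roughly 40% of nucleotides, so we expect several mismatches in a typical 18–25-base site. Flaviviruses do share some short conserved stretches, but those are what a BLAST screen would flag. Conservation across ten strains of one virus doesn't imply conservation across the genus.

Could 100,000 copies overcome that? A matched target at that level might cross at roughly Ct 22–25, so weak priming alone could conceivably beat 36. But we need all three oligonucleotides to tolerate their mismatches together, which is very unlikely. Stray products from the other pooled primers would likewise lack a probe site.

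So we enter "negative for all nine targets" for both duplicates, with no viral Ct below 36 and melt profiles matching the negative control. The positive control should amplify, as should any internal control. We can remind trainees that this result doesn't exclude dengue, because the panel doesn't test for it.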